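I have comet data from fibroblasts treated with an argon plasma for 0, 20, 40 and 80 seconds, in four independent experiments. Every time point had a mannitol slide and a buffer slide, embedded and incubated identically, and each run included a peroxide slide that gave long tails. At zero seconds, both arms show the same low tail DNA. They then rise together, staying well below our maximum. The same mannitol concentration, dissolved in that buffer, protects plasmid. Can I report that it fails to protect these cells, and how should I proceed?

A comet records DNA breaks from every source, including any caused by the scavenger. That undermines a negative result when unexposed cells with scavenger are either damaged or absent from the design. Carboxy-PTIO, for instance, protects plasmid but can leave lymphocytes more than halfway up the damage scale before plasma is applied. Support for that is slim and findings vary between laboratories and cell types, so the check belongs in one's own system.

Your zero-second slides are that check. They had the same mannitol and handling, and they match buffer. Mannitol is not raising the baseline, so the ordinary reading holds and you can report no detectable protection.

1. Summarise tail DNA for each slide, and treat the four experiments as your replicates.
2. Plot the raw values against time for both arms. Include zero and the peroxide control, so readers can see the shared baseline and the room left for further damage.
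3. At each exposure, calculate protection as 1 − (S − S₀)/(V − V₀). Here S is the mannitol value, V is the buffer value, and S₀ and V₀ are the corresponding zero-second values. Your low, equal baselines make this valid, and overlapping curves will give values near zero.
4. Give the mean and confidence interval across experiments, which shows how much protection could have gone undetected. Expect the shortest exposure to be noisiest, since its denominator is smallest.
5. Move on to why protection is absent. Mannitol enters cells poorly, so access is the first candidate. Depletion and a small role for hydroxyl radicals are the others.
6. Before naming or dismissing a species, use a direct measurement or a chemically unrelated scavenger that enters cells. Keep your present slide layout for any new compound.

You do not need to repeat the mannitol series. State that, at this concentration, it protected plasmid but did not measurably reduce plasma-induced breaks in fibroblasts.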